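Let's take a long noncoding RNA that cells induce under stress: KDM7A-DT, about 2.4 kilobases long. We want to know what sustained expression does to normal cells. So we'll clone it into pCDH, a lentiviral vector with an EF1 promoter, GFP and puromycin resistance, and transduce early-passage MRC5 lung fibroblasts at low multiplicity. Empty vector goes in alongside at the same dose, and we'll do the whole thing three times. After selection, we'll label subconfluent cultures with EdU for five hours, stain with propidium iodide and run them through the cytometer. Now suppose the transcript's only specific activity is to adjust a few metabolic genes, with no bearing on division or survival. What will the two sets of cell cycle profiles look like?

I start from the fact that vectors like pCDH were built to express protein-coding cDNAs, often in tolerant immortalized lines. The method relies on the insert being packageable and on the cells tolerating an extra transcript. Here I have a noncoding insert and normal fibroblasts with intact stress responses, so I should check both assumptions.

Could a long RNA arrest these cells simply by being abundant? It would need to form enough extended duplex to activate sensors such as PKR or MDA5, or to impose a substantial burden on gene expression. But 2.4 kilobases is an ordinary mRNA length, and this RNA will be made in the nucleus by polymerase II, capped and polyadenylated. Low multiplicity means mostly one integrated copy per cell, giving perhaps hundreds to a few thousand transcripts among a few hundred thousand mRNAs, as a rough estimate. Being untranslated doesn't make it double-stranded, and nothing described suggests long inverted repeats or abundant antisense RNA. Generic toxicity therefore seems unlikely.

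I also wonder about the insert lowering the titer, since MRC5 cells have a finite lifespan and fewer survivors would need more divisions to fill a dish. The insert should fit within packaging limits, though, and even a severalfold shortfall would cost only about two extra doublings. Early-passage cells have plenty to spare. The stresses of transduction, GFP and puromycin are shared with the empty-vector control.

So I expect the two sets of profiles to be essentially the same. Both should show a large EdU-negative 2N population, a clear EdU-positive arc running from 2N to 4N, a smaller EdU-negative 4N population and very little sub-G1 material. Roughly 20 to 40% of cells might label in five hours, depending on growth conditions, with no consistent difference between KDM7A-DT and empty vector.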